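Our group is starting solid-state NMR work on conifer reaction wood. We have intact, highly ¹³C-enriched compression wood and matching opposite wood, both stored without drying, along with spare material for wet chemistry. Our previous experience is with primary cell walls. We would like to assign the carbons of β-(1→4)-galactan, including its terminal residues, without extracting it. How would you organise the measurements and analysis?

Plan for a galactan that is much less mobile than the one you know. Even never-dried compression wood can hold under half the water of normal wood, and its polymers are relatively rigid and disordered. Selecting for mobility therefore works poorly, and INADEQUATE with either kind of polarisation yields only pieces of the assignment because broad galactan lines overlap cellulose. Added moisture is unlikely to sharpen them. The better route is to read each residue from its C4 by spin diffusion and subtract the background.

1. Check your material, since this behaviour is established only for severe compression wood in young plants of one pine species. Compare a 1D cross-polarisation (CP) spectrum with direct-polarisation spectra at 2 s and 20 s delays. If sharp galactan signals are favoured at 2 s, use direct-polarisation INADEQUATE. If the carbohydrate signals remain broad, continue below.
2. Acquire a 2D ¹³C–¹³C CP proton-driven spin diffusion spectrum with 30 ms mixing. This keeps transfer mostly inside one residue, whereas 400 ms reaches other polymers. Use 1 ms ramped contact, a 2 s recycle delay and about 7 ms of indirect acquisition, at 600 MHz, room temperature and 12 kHz spinning.
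3. Measure the opposite wood identically as your galactan-poor reference.
4. Process both with 50 Hz exponential broadening in the direct dimension and a squared sine bell in the indirect one.
5. Extract slices at 78.5 ppm for 4-linked galactose and 69.5 ppm for terminal galactose.
6. Calculate difference = compression slice − k × opposite slice at each position. Begin with the k that matches cellulose C4 at 89 ppm, then vary it and retain only peaks with stable positions.
7. Look for a complete galactose pattern in each difference. The backbone should have C1 near 105 ppm, C2, C3 and C5 within 72–76 ppm, and C6 near 62 ppm. Expect broad lines.
8. Confirm galactan enrichment in the spare material by sugar analysis, immunolabelling or solution-state HSQC.

Do not convert the differences into amounts, because opposite wood contains some galactan and also differs in other polymers.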